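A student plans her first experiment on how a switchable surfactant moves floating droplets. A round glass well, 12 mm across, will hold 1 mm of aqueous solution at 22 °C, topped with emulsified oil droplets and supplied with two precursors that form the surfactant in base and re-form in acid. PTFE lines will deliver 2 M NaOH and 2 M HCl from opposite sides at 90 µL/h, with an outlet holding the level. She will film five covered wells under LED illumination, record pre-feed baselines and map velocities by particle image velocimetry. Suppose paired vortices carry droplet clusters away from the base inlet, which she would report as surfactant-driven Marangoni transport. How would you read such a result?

Surfactant forming near the base inlet should lower the surface tension there and pull the surface away, with the round wall turning the flow into paired vortices. The observation fits, so I want to know what else a floating droplet would feel once the pumps start.

Evaporation and lamp heating seem minor with covered wells and LEDs, and the baselines would reveal them. Those baselines, however, contain none of the effects of feeding. The well holds roughly 110 µL, so the two feeds replace its volume in about forty minutes. Spread across the well, that throughput gives only a few micrometres per second, although flow near an inlet will be faster.

Density concerns me more. The 2 M NaOH is roughly 8% denser than water, and the acid roughly 3% denser. Incoming base sinks and spreads along the floor, driving a return flow overhead. Even in a 1 mm layer, a rough viscous estimate allows speeds of tenths of a millimetre per second. The simplest such circulation would carry surface droplets towards the base inlet, which counts in her favour. But there are two dense feeds, salt accumulates, and neutralisation releases heat where they meet, altering both density and surface tension. I cannot safely predict the net direction, and a confined well could turn any of these flows into paired vortices. The base may also change the droplets' existing emulsifier.

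I would read the result as feed-driven motion consistent with, but not yet establishing, transport by her surfactant. I would add one control: identical wells, droplets and feeds, with one precursor omitted so that the surfactant cannot form, leaving out the less surface-active one. If the outward motion disappears, reverses or greatly weakens, her reading is well supported. If it persists, buoyancy or other feed effects are the likelier cause. I am fairly sure the baselines alone cannot separate these explanations.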